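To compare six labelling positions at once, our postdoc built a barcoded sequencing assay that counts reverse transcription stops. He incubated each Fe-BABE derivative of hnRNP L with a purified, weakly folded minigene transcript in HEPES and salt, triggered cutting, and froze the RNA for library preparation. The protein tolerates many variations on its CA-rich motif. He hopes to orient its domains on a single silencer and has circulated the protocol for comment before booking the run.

I would revisit the binding step before paying for reads. On an otherwise empty transcript, hnRNP L can cleave beside many passable CA motifs. Those are real breaks, so deeper sequencing will not remove them.

He should prepare a second set containing 9% splicing-competent nuclear extract, 1 mM ATP and 20 mM creatine phosphate, with RNA at 0.1 µM and each derivative at 0.9 and 1.2 µM. The generous dose helps the conjugate compete for the silencer, while extract proteins probably crowd it off poorer sites. That can more than repay the radicals lost to scavenging.

Both sets need their own libraries from mock-conjugated cysteine-free protein. After scaling counts to invariant background stops, he should take the ratio to that control at each nucleotide, provisionally calling 2 and above strong and repeating calls between 1.2 and 2.

Improvement is not assured, since the supporting observation is qualitative and concerns one protein and RNA. He should let reproducible ratios decide between the sets, then check that a silencer mutation erases the signal.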